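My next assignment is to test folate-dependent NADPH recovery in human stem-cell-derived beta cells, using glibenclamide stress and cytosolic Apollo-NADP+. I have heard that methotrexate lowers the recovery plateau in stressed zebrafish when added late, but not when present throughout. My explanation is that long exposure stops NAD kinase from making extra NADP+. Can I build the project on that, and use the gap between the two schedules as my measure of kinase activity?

I can use the timing effect to guide a pilot, but I cannot treat the gap as a kinase assay. The effect is established in five-day zebrafish beta cells after eight hours of stress. Final-hour methotrexate lowers the plateau without detectably changing half-time, and continuous treatment removes the drop.

My explanation is the likely one. Stress would enlarge the NADP+ pool through the kinase, brief methotrexate would leave the extra oxidised, and prolonged methotrexate would prevent it from forming. But compensation by other NADPH sources or a shifted baseline could produce the same gap. I need NADP(H) pool measurements before crediting the kinase. Late addition works in the fish regardless.

Since my cells are different, I will first run vehicle, final-hour methotrexate and continuous methotrexate side by side. All get eight hours of stress, because adaptation may take that long. I will start from the fish doses of 20 µM glibenclamide and 50 µM methotrexate, staggering dishes to preserve both intervals.

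I need unstressed controls and an unresponsive sensor variant, which should stay flat. I will also include 200 µM UK5099 for the final hour to block pyruvate cycling. In fish, it further slows the recovery that stress has already slowed.

I will record five minutes of baseline, five in 10 mM diamide and ten of washout, following anisotropy, r, which falls as NADP+ rises. I will fit each phase separately with the recovery end point free, then report r(20 min) − r(5 min) and the time to half of each sample's own recovery. I must check that the diamide drops match in depth and speed, and compare absolute baselines, because subtraction hides resting differences.

Should neither schedule lower the plateau, I will confirm stress and drug delivery, then try LY345899, another folate-cycle inhibitor. I am booking the three-arm pilot and leaving kinase claims until I have measured the pools.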